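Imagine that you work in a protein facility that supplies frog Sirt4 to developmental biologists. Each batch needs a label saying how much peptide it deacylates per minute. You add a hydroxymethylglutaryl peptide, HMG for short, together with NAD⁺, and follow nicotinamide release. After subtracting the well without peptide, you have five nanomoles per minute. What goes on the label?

Probably nearer two. HMG peptide is a good substrate, yet it also makes Sirt4 hydrolyze NAD⁺ without removing the modification. Your blank misses this because the peptide is the trigger. So measure deacylated peptide by LC-MS against standards, and divide by the blank-corrected nicotinamide released in the same reaction over the same interval. Multiply your rate by that fraction. Expect roughly 0.4, whereas an acetyl control should give about one. The evidence for 0.4 is slim, so measure it with your own enzyme and peptide before you print anything.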